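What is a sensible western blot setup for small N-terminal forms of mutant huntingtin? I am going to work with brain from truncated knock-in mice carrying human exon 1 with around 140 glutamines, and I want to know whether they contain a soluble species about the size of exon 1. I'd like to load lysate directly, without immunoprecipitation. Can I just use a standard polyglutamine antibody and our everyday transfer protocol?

Make mEM48 your primary antibody. You would expect 140 glutamines to be an easy target for 1C2, the usual polyglutamine antibody, but it misses that fragment on blots from these knock-ins. With mEM48 you get the soluble band and also the aggregates stuck in the stack. A 1:50 dilution works, subject to the strength of your stock.

Membrane and age matter next. Use nitrocellulose, because on PVDF the fragment can vanish while bigger forms still look fine. Pick mice aged two to four months, as the striatal band can be gone by a year. Sonicate in RIPA, load the whole lysate on a 4-12% Tris-glycine gradient, and leave the stacking region on for transfer.

Experience varies from lab to lab, so run knock-in, wild-type and diluted repeat-matched exon 1 control lanes twice, giving one set mEM48 and the other 1C2. Look around 50 kDa on that gel, though other gel systems shift the band upward. Mouse IgG heavy chain sits there too, so keep only a band that matches the control and has no wild-type counterpart.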